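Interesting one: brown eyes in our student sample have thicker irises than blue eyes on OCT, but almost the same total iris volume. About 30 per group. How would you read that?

My first reading is that the brown-eyed group had larger pupils during scanning. The iris thickens as it dilates, and its volume changes proportionally much less, so similar amounts of tissue can give different thicknesses.

Plot thickness against pupil diameter by group, then adjust for it. If the gap persists, compare spur-to-spur width and the whole thickness profile, since brown irises may be thicker but narrower, or thicker only locally. A real difference is plausible, although eye colour may be standing in for ancestry.

Check the posterior boundary and iris root on a few scans from each group too, as pigment obscures both and automatic outlines can omit tissue. Brown eyes may or may not lose more, so correct those outlines by hand and compare the volume gained. And look at the confidence interval for volume before calling it equal, because 30 per group can easily miss a difference of half a standard deviation.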